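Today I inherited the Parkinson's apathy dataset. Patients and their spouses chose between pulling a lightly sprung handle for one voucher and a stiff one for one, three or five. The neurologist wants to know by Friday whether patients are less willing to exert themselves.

At one voucher, the stiff handle pays nothing extra, so I wonder who chooses it throughout. In psychiatric samples, such people can be about three times commoner among patients, inflating low-reward effort and masking the others' high-reward deficit. That evidence is mixed and may not carry over to Parkinson's, so I'll count them in each group. I can't trust a mixed model to absorb them. I'll report the counts and the comparison at each reward with and without them, remembering that excluding people by their choices itself moves the means.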